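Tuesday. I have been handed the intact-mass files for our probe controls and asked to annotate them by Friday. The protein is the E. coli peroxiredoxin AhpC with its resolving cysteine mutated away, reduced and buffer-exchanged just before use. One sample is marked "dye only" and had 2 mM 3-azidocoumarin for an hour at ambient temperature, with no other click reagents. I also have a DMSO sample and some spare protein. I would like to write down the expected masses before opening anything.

My first instinct is to write "parent only", but that dye is an aryl-type azide, and at 2 mM it could modify such a reactive thiol within the hour without copper or alkyne. I need two more rows. The sulfenamide forms with loss of nitrogen, so I get 187.16 − 28.01 = +159.15 Da. Sulfur loss goes at −32.06 Da, which means I must set my deconvolution range low enough. With so little precedent, I won't guess the proportions. I'll check that both peaks are absent with DMSO and when I block the spare protein's thiol before adding dye.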